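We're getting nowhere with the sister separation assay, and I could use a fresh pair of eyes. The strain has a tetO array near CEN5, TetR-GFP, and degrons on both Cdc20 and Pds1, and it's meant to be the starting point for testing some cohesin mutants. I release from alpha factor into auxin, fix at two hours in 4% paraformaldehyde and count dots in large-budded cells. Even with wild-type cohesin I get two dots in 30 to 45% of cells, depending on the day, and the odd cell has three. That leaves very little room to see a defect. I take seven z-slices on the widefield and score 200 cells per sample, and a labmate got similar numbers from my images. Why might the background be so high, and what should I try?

My first suspect is normal centromere breathing. In a Cdc20 arrest, the spindle pulls sister centromeres apart despite intact cohesin, and an array within a few kilobases of CEN5 can easily give your numbers. A close second is the Pds1 degron, because auxin removes the separase inhibitor that your arrest relies on, so some cells may really be cleaving cohesin. Third, incomplete Cdc20 depletion could let cells slip into anaphase, which would fit the daily variation. Your labmate's agreement makes scoring an unlikely cause.

To distinguish these, split one release into auxin alone and auxin plus 15 µg/ml nocodazole, alongside a Cdc20 degron strain with untagged Pds1. Fix at 60, 90 and 120 minutes, add DAPI, and measure the distance between dots. Breathing gives pairs usually under a micron apart in one nuclear mass, which collapse in nocodazole. Separation that climbs with time only in the double degron implicates Pds1 loss, and an Scc1 cleavage blot would confirm it. Divided nuclei or rebudding in the Cdc20-only strain mean a leaky arrest. You can get a head start today by measuring distances in your existing images.

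For breathing, move to an arm array, such as the standard one at URA3, about 35 kb from CEN5. For Pds1 loss, cross out that degron unless your question needs it. For leakiness, add fresh 500 µM to 1 mM IAA 30 minutes before release, or switch to MET3-CDC20. I'd build the URA3 array strain with normal Pds1 now, and expect a background of around 10% or less. In the meantime, your current strain in nocodazole without auxin should work, since it keeps Pds1 and has no spindle tension.

The occasional third dot could be a TetR-GFP aggregate or an extra chromosome V. Score the alpha factor sample each time, and if more than a few percent already have two dots, go back to the freezer and test single colonies before introducing your cohesin mutants.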